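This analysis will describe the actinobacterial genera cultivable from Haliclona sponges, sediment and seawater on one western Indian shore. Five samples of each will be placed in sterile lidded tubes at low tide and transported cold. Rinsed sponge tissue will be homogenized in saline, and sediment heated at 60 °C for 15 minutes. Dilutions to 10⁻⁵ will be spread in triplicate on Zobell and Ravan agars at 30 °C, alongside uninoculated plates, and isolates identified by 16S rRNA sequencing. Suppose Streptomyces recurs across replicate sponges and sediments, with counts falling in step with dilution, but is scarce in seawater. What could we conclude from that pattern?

Let's start with whether these colonies came from the samples. Streptomyces spores travel in air, and our uninoculated plates wouldn't reveal any that entered tubes at the shore. Those would even dilute in step with the sample. But to give countable colonies through a dilution series, many spores would have to enter tube after tube, while largely sparing the seawater tubes opened in the same air. A brief opening might admit a stray spore, which falls far short of explaining this pattern. Contamination during plating fits even worse, because it wouldn't track dilution.

Now we ask what differs between the samples besides their source. Only the sediment is heated, which removes competitors, favours spores and may encourage germination. That bias won't cancel, so we shouldn't rank sediment against sponge by counts or by the proportion of Streptomyces. Heating cannot create Streptomyces, however, and the sponges yield it without heating. We are also comparing particle-rich solids with unconcentrated water, so scarcity in seawater means few colony-forming units in the small volume plated, and it doesn't establish absence.

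Finally, a colony can come from either active mycelium or a dormant spore. Sponges filter water and sediments collect particles, so both could accumulate spores washed from land, and rinsing wouldn't clear a sponge's canals. That could be a large contribution, and would matter for a claim of symbiosis or marine growth. Our aim is to describe what can be cultivated, and those spores legitimately count.

So we can conclude that viable Streptomyces is a recurring part of the cultivable actinobacteria of these Haliclona sponges and sediments, and is recovered much less readily from the surrounding seawater on these media at 30 °C. Airborne contamination is an unlikely explanation. The pattern supports that description for this shore, while leaving open whether the organisms grow there or associate specifically with the sponge.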